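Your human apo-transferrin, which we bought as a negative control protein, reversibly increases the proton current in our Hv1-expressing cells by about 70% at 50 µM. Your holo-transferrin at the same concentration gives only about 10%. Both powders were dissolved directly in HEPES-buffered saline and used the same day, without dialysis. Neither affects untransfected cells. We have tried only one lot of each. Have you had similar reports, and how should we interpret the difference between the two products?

The likeliest explanation is that apo-transferrin removes trace zinc or another inhibitory metal from your saline. Hv1 is very zinc-sensitive, and apo-transferrin has empty metal-binding sites that are largely occupied in the holo form. I cannot confirm whether there have been similar reports.

I would check the following, in order:

1. Add 0.1 mM EDTA to a separate aliquot of saline, readjust the pH and retest. If EDTA increases the current and apo-transferrin adds nothing further, that fits metal removal. It is not proof, because a chelator alone can shift Hv1 activation far enough to mask a direct activator too.

2. Measure the pH after dissolving each powder. At roughly 4 mg/mL, protein and residual salts can shift it, and 0.1 unit moves Hv1 activation by about 4 mV.

3. Dialyse both products against your saline, and test a 10 kDa filtrate of the undialysed apo solution. An active filtrate suggests a small contaminant, such as chelator left from iron removal.

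4. Saturate some of the same apo lot with iron in the presence of bicarbonate, then desalt it. Loss of activity relative to desalted apo protein implicates iron occupancy rather than lot differences.

If activity survives both dialysis and EDTA, test a second lot before considering a direct interaction. For your negative control, dialysed holo-transferrin is the better choice. Your experimental protein could also remove zinc, so test it and apo-transferrin in chelator-free saline on a mutant that binds zinc poorly, such as human H140A. A response due to zinc removal should shrink markedly.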